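Channel blockers are used to apportion calcium entry in dendrites among channel types. However, blocking N-type channels also reduces the activation of coupled potassium channels. The voltage spike broadens, other channels admit more calcium, and subtraction gives the N-type share the wrong sign.

Streptomycin is used to stop photosystem repair in leaves. It also slows the clearance of a protective pigment, possibly because the clearing enzyme responds to the failed repair. The mechanisms differ, but each drug's influence spreads to a linked process.

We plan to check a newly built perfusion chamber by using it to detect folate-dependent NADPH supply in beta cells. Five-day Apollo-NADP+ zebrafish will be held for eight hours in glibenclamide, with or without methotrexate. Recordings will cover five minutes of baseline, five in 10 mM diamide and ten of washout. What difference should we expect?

The check assumes that treated and control animals differ in a single pathway. If a linked one changes too, the measurement reports their sum. Here folate cycling is the intended target, and NADP+ production corresponds to the potassium current or pigment clearance. Prolonged methotrexate possibly inhibits NAD kinase, so that stress never generates the additional NADP+ that would remain oxidised.

Expect no plateau deficit, even in a perfectly good chamber, which might then be wrongly rejected. Co-treatment hides the folate contribution, and a late block exposes it.

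1. Apply 20 µM glibenclamide for the full eight hours, since a shorter stress may not produce the adaptation.
2. Add 50 µM methotrexate or vehicle for the final hour, using 10 to 15 fish per group.
3. Fit each phase separately, without forcing recovery back to baseline.
4. Subtract anisotropy at five minutes from that at twenty. A working setup should show a lower plateau with methotrexate, and a half-time similar to vehicle.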